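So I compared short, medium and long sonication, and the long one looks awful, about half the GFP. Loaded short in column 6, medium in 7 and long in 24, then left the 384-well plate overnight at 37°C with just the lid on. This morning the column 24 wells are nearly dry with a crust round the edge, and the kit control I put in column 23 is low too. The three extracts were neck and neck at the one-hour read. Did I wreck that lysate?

Almost certainly not. The extracts matched at one hour, the long one's wells dried out, and the kit control beside them suffered too. That points to evaporation at the plate edge, which a lid won't prevent overnight at 37°C. The overnight numbers can't rank your extracts, and even columns 6 and 7 may have lost some volume.

Rerun with the same lysates:

1. Put at least three replicates of each extract and the kit control in interior wells, mixing up their positions and avoiding the outer two rows and columns.
2. Fill the surrounding wells with water.
3. Apply an optical adhesive seal, press it down firmly around the edges and spin the plate briefly. If it sits in an incubator, put it in a closed box with damp tissue.
4. Read every 10 minutes if you can, or at one, two and four hours and overnight. Reading from below avoids trouble with condensation, if your plate allows it.

If you have no seals, use closed tubes and transfer to a plate for reading. Running at 30°C also reduces evaporation and often improves overnight yield.

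I expect the three to come out close. If so, use medium, which leaves you a margin either way. Only blame sonication if the long extract still falls behind in wells that stay full.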